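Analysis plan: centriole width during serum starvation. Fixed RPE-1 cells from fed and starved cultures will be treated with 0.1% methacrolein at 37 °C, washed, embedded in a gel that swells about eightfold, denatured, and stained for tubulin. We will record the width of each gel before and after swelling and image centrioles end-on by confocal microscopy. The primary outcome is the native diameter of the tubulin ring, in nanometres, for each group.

Methacrolein treatment will last 7–10 minutes and end with immediate PBS washes. Longer anchoring restricts centriole expansion even though the gel swells, so rings would be roughly 15% smaller at 20 minutes and a third smaller at three hours. Because this window rests on limited evidence, we will first divide the mean diameter of about 20 control rings by an independently established native diameter for the same marker. We will convert sizes using the gel factor only if that ratio matches it. Otherwise, we will compare 3, 7, 10, and 20 minutes of anchoring.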